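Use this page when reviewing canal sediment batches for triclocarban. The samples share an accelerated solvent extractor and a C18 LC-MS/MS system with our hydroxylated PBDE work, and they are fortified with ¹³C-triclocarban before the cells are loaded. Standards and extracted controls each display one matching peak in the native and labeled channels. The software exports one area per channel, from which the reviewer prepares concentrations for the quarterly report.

1. Keep the default integration. Two-peak summing is needed for 6'-OH-BDE 100, where extraction drives some analyte and label into an earlier-eluting product. This assay targets triclocarban, and its extracted controls show no such splitting.
2. Verify coelution with the label and the qualifier transition, so that unrelated compounds are excluded.
3. Convert the area ratio to an amount ratio using the standards, then multiply by label added per gram of dry sediment. This corrects for shared losses.
4. Release results once blanks and spikes pass, because they test the whole preparation.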